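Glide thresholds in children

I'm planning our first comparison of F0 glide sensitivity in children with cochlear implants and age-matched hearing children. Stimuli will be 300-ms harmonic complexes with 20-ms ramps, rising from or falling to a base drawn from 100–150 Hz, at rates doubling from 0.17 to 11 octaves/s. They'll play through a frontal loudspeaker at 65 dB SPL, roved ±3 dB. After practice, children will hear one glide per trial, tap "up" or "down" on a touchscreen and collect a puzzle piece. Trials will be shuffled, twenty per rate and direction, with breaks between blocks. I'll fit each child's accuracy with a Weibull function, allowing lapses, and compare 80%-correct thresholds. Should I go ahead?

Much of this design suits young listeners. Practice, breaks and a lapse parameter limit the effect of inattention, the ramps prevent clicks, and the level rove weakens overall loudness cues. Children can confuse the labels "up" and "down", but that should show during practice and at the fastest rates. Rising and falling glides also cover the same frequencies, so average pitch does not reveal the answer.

But could average pitch sway the answer even though it does not reveal it? "Up" describes a high sound as naturally as a rising one, and a child who barely hears the movement may answer by height. High bases would then favour "up" and low bases "down". Height also grows with rate here. At 11 octaves/s, a glide spans 3.3 octaves and reaches about 1,000 to 1,500 Hz, so the steepest falls are among the highest sounds in the session. They risk being called "up" just where they ought to be easiest.

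Accuracy for falls could therefore level off or decline while accuracy for rises improves. Pooling would hide that, and a constant bias or lapse term cannot describe an error that changes with the stimulus. Implanted children will probably need the steeper glides, so their curves could cross 80% late or never, distorting the group difference.

I would make two changes before going ahead. Use an odd-one-out trial with a reference glide followed by its copy and its reversal in random order, all covering the same F0 range, and ask which of the last two differed. Overall height then favours neither answer, although you will be measuring discrimination rather than direction naming. Also read thresholds lower on the curve, at about 65% correct, safely below a child's likely plateau.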